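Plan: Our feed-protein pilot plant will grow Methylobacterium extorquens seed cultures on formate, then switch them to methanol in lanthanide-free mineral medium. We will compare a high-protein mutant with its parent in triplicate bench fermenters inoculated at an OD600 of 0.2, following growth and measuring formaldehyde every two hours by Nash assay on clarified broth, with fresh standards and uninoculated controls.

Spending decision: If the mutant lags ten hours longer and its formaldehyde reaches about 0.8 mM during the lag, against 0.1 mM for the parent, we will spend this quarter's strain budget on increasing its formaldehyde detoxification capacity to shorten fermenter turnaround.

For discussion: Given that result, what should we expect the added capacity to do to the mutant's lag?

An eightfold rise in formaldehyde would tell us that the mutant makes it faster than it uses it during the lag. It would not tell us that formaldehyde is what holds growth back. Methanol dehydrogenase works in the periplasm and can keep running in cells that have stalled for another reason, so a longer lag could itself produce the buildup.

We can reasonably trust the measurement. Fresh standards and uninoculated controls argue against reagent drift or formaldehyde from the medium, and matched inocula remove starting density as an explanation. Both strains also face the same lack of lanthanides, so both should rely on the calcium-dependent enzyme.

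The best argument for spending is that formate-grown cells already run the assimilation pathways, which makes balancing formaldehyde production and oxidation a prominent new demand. That argument assumes formaldehyde is piling up inside the mutant, though, and we remove the cells before measuring it. Could the broth reach 0.8 mM while their own pool stays normal? It could if formaldehyde made in the periplasm escapes too readily, in which case the lag might reflect lost carbon and extra detoxification could leave turnaround unchanged. Yet cells that really are overloaded would also release it, and those might benefit. The same reading fits both, so it cannot tell us what the added capacity would do.

Before committing the budget, we should compare intracellular formaldehyde and viable counts in mutant and parent at each sampling time through the lag. That means pelleting enough culture to read above the blank, removing the supernatant thoroughly, assaying the lysate and dividing the amount found by the harvested cell volume. We would fund detoxification if the mutant shows an internal excess as its viability falls. If its pool resembles the parent's and the cells stay viable, we should keep the money and look into carbon loss.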